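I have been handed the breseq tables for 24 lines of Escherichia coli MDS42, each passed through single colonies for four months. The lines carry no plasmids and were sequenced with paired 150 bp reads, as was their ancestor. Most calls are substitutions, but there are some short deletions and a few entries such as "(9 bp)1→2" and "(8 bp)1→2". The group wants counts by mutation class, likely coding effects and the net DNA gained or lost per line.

Those 8 and 9 bp entries deserve a moment. In a genome with active insertion sequences, an element can land between two copies of its target, and the table may show only the duplicated target. In ordinary K-12, I would treat these as probable insertions of a kilobase or so until reads or flanking PCR settled them.

But this is MDS42, whose insertion sequences were deleted during its construction, and there is no plasmid to supply one. With no element available to move, I can read the entries as ordinary tandem duplications. The usual workflow applies.

1. I will remove calls shared with the ancestor, since those differences from the reference predate the experiment.
2. I will make the routine checks of coverage and read support, keeping well-supported mutations fixed in each line. Identical sets of calls in different lines would prompt a check for a sample mix-up.
3. I will sort events into substitutions, small insertions, small deletions and larger changes, stating a cutoff of 50 bp for small indels. Each short duplication counts once as a small insertion.
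4. I will annotate coding substitutions as synonymous, missense or nonsense, and coding indels by reading frame. The 8 bp duplication causes a frameshift if it lies within a coding sequence. The 9 bp duplication adds three codons, so I will check for a new stop and otherwise label it in-frame, with its effect on function unknown.
5. I will calculate each line's net change as bases added minus bases deleted. These two duplications contribute exactly 8 and 9 bp.

The group will get one table of annotated events and another of totals per line, with the strain and breseq version recorded on both.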